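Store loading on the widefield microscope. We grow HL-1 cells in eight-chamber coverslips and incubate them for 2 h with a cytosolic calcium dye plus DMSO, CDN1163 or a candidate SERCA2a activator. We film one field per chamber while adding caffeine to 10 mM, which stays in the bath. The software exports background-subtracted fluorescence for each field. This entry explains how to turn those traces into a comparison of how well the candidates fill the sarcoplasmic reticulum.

It is customary to integrate each trace and call CDN1163 100%, but that rewards slow calcium removal. Besides raising the peak, CDN1163 can stretch half-decay from seconds to tens of seconds as its dose rises, so cleaner activators look weak beside it.

1. Film 10 s of baseline, then up to three minutes with frames at most 2 s apart, because short movies miss long tails.
2. Calculate ΔF = peak − baseline and report 100 × ΔF / mean vehicle ΔF from that coverslip. Vehicle is the safer reference because slowing may inflate even CDN1163's peak.
3. In every chamber, time the fall from the peak to baseline + ΔF/2. With caffeine holding RyR2 open, this mainly reflects Na⁺/Ca²⁺ exchange, so SERCA activation need not lengthen it.
4. Rank only doses with near-vehicle decay, since the others are confounded. Twice vehicle is a starting cutoff, though unvalidated.
5. Keep CDN1163 to show that the cells respond. Check its slowing on this microscope, because the evidence covers few conditions and exchanger inhibition is only inferred.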